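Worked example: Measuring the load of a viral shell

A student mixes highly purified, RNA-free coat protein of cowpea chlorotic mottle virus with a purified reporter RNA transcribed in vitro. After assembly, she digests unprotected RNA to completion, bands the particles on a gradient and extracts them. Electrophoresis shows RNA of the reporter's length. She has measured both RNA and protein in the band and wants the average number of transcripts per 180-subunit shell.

When shells come from a lysate, cellular complexes can accompany them and shelter RNA, making a matching fraction from capsid-free cells necessary. These shells were built from purified components, with the reporter as the only RNA, so that source of background is absent. The protected RNA can be read as cargo in the usual way.

Convert the RNA and protein masses to moles. The average load equals 180 multiplied by the moles of RNA, divided by the moles of coat subunit. This average includes any shells that remained empty.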